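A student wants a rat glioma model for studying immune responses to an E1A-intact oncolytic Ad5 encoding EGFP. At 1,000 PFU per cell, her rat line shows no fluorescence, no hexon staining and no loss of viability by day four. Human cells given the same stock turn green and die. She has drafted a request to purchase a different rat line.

**Question 1. Has she shown that the virus cannot enter?**

No. Infection may stop after early transcription. Mouse tumor cells with the same negative readouts can express E1A, increase surface MHC I and CD80, and respond in vivo. Her assays would miss that state.

**Question 2. Which result should determine whether she replaces the line?**

E1A expression should determine it. She should blot lysates collected 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell, including human cells and an immediately washed carryover control. Ambiguous bands need RT-qPCR with and without reverse transcriptase. New E1A means keeping the line. Its absence at the highest dose, with a working human control, justifies replacement.

**Question 3. What would remain unknown after a positive blot?**

Responsiveness would remain unknown, since E1A marks entry and the limited mouse evidence may not extend to rats. She should compare MHC I and CD80 with mock on all live cells, then test efficacy in immunocompetent rats. Studying oncolysis would still require another line.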